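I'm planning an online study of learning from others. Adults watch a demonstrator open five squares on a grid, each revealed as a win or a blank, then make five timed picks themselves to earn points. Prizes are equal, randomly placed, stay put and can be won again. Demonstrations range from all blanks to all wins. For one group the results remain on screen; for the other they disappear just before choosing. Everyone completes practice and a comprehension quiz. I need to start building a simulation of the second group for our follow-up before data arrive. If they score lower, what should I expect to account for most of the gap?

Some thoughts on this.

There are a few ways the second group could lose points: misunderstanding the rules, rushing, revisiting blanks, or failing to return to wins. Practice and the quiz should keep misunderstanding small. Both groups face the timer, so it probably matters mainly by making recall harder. But treating the rest as forgetting assumes that both groups are trying to do the same thing. Five squares that appear and then vanish look rather like a recall test, so some people might simply reproduce them. The design can't tell me how much that matters.

What has been found experimentally is that hiding the demonstration leads a minority of adults to copy all five picks habitually, blanks included, despite practice and good quiz scores. They seem to account for much of the gap. Repeated blanks rise severalfold, while omitted wins barely change. The evidence is narrow, and why they do it is unsettled.

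A forgetting model could match that average, since someone who forgets blanks sometimes lands on them by chance. But it would give the wrong explanation, because exact copiers have remembered every location.

So I'd expect much of your gap to come from that subgroup. Simulate a mixture of mostly selective choosers with modest lapses and a minority who repeat the entire demonstration, with their share adjustable and higher when results disappear. When data arrive, flag people who reproduce the whole set on at least half their trials, excluding all-win demonstrations. Compare the gap with and without them before calling any of it a memory cost.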